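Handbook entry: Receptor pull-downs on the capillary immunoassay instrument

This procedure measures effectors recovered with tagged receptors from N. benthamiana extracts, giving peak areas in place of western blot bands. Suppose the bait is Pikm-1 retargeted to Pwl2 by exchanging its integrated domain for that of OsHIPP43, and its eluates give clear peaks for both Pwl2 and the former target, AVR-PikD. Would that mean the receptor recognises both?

It would not. This chimera associates with AVR-PikD without being activated by it, and changing the detector does not change what the beads collect.

1. Include Pikm-1 with its CC domain fused straight to the NB-LRR domains in the first run. AVR-PikD comes down without the integrated domain, so this is the essential comparison.
2. Run both effectors with wild-type, chimeric, deleted and unrelated baits, matching tags and inputs. A peak with the unrelated bait reveals background sticking.
3. Compare AVR-PikD peaks once background is excluded. Similar areas for chimera and deletion mean the remaining domains suffice. A larger chimera peak suggests either the new domain or a misfolded deletion.
4. Measure binding to the purified replacement domain, which separates it from the other domains. Expect detectable binding only for Pwl2.
5. Score cell death with Pikp-2, since Pikm-2 makes this chimera autoactive. Include a no-effector patch to exclude autoactivity, and confirm that AVR-PikD activates wild-type Pikm-1 to show that the effector works.
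6. Report switched specificity if only Pwl2 activates the chimera, whatever the size of the AVR-PikD peak.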